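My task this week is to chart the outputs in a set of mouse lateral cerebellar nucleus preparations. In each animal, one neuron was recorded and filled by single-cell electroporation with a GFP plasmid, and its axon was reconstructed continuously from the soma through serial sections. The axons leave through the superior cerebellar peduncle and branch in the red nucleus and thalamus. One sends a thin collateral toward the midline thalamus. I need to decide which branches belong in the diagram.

A midline branch would give me pause after a bulk AAV1-Cre injection, because virus can reach parabrachial neurons, probably along the peduncle, and their projections then pass for cerebellar ones. Here, however, a single neuron was labeled, and every branch has been followed back to its soma in the lateral nucleus. There is no second population that could have supplied the collateral, so a parabrachial infection screen would add nothing. I will register the reconstructions to the atlas and draw all the branches, noting that the midline collateral belongs to one cell.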